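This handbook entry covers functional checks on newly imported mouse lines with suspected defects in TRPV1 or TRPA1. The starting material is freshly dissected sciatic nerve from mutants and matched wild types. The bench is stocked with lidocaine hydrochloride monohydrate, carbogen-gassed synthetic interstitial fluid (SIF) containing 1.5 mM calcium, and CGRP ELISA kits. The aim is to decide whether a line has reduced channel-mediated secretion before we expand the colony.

1. Prepare 10 mM lidocaine (2.89 mg/mL in SIF, pH 7.4), because losing either channel removes about nine-tenths of release at this concentration.
2. Do not increase it to 30 mM. Wild-type release falls and channel-independent release appears, partly from internal calcium stores, concealing defects.
3. Wash nerves for 30 minutes at 32°C to settle the baseline.
4. Collect five-minute fractions at 32°C in SIF, SIF, lidocaine and SIF to bracket the response.
5. Subtract second-fraction CGRP from third-fraction CGRP to remove basal release, then compare genotypes by Mann–Whitney test.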